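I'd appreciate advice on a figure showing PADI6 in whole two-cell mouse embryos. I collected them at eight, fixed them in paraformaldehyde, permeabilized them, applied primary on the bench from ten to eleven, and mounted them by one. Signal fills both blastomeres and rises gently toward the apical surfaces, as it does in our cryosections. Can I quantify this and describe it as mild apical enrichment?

Such images reflect both lattice density and any changes after fixation. A false ring can develop when paraformaldehyde-fixed cells spend a night in primary antibody, or in buffer beforehand. Yours were stained that morning, and your sections agree, so go ahead with your description. Lattices are denser apically at this stage. Draw profiles through unsaturated equatorial images and report apical intensity relative to the interior, omitting nuclei. The delay effect is inconsistent across labs, so test it with an overnight-held group if you ever lengthen your schedule.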